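Three extra bases in a bacterial gene's repeat leave its reading frame intact and add just one amino acid. For unknown reasons, that can be enough to eliminate detectable enzyme activity. A survey that calls every in-frame gene active will then overcount, until someone assays the enzyme's product.

Protein designers can be fooled by a small helical protein that withstands heat yet barely grips its target. Possibly its helices sit in the wrong arrangement, which a melting test cannot detect. Gene and protein each pass an easy examination while failing the one that matters.

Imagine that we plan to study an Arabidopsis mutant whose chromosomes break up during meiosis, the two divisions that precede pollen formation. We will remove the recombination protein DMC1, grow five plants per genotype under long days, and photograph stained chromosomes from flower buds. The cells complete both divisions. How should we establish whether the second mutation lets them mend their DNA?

This job also offers an easy examination of form, which will admit anything whose flaw emerges only under greater demands. In the first division, ten whole-looking, unpartnered chromosomes are as reassuring as an open reading frame or a stable fold. But each comprises two joined sister chromatids, and their cohesion probably keeps broken pieces in place. Counting such cells would overestimate repair.

The counterpart of the enzyme or binding assay is to see whether chromatids remain whole on their own. Score anaphase II to early telophase II, after sisters part, in roughly 50 or more cells each from wild type, both single mutants and the double. Record how many fragments each cell contains. Accept rescue only if breaks are shown to form and fragmentation stays near that of dmc1 alone. Finally, count seeds per pod, which should approach the modest yield of the dmc1 single mutant.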